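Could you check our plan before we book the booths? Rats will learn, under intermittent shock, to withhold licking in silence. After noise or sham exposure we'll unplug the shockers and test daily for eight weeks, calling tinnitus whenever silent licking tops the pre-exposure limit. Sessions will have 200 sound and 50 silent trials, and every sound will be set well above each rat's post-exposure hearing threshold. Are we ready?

Most people would worry about deafened rats missing the sounds, but your levels take care of that. I am more concerned that you withdraw the consequence sustaining a behavior while keeping the old pass mark. Animals discover that a forbidden act has become free, and do it more, whatever their treatment.

With the shockers unplugged, your shams will lose suppression and cross their limits along with the exposed rats. You would be diagnosing tinnitus in animals that never had the noise.

Leave the shockers connected for all eight weeks, at the same settings as final training and baseline. Mild, intermittent punishment keeps controls steady without abolishing tinnitus-like licking. Give each rat its lowest effective one-second shock, on no more than half of silent licks and never in the first two seconds. Stop at two per preceding band and ten per session, and confirm that shams remain within their cutoffs.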